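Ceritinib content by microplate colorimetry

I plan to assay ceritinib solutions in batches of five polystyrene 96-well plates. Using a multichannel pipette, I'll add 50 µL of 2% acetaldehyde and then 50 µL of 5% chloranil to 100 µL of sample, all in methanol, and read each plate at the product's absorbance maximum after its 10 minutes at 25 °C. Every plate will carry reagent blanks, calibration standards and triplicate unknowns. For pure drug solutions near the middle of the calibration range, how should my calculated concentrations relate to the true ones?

Ceritinib has a secondary amine in its piperidine ring, which condenses with acetaldehyde to form an enamine. This reacts with chloranil to give a coloured aminovinyl quinone. With both reagents in large excess, the colour formed in a fixed time is proportional to the amount of drug over the working range. The reaction does not have to reach completion, provided standards and unknowns develop under the same conditions.

Your design provides that. Each plate is read after its own ten minutes and has its own blanks and calibration, so differences in timing or reagent age across the five plates are absorbed into the separate lines. Pure solutions also contain no other amines to contribute colour.

Methanol is volatile, so it is reasonable to wonder about evaporation from open wells. To bias the result, it would have to affect unknowns differently from standards. Over ten minutes at 25 °C the loss is modest and largely shared across the plate. In addition, the reader looks vertically through the well, so solvent loss raises the concentration while shortening the light path, and the two effects nearly cancel.

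Your calculated concentrations should therefore agree closely with the true ones on all five plates, with no consistent bias in either direction. Near the middle of the range, expect recoveries around 100%, with scatter of roughly a few percent, mostly from pipetting.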